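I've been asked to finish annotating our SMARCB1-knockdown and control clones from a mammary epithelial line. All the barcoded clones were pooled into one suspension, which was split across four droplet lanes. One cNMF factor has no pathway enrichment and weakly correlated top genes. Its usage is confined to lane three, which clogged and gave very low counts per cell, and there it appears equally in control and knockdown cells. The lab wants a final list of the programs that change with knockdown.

An unannotated, loosely coexpressed factor after a chromatin perturbation deserves a moment's thought. When such a factor rises in perturbed clones and persists in good-quality cells, it can be collecting cells that each derepress different genes. Dropping it would then hide a real increase in variability, and I would need to test cell-cell similarity and clone dispersion against shuffled data.

Here, though, the factor belongs to the clogged lane. All four lanes received the same suspension, so any property of the clones should show up in the other three as well. Controls also carry it as much as knockdowns do. This is a technical factor, and ordinary quality control is the right response.

First, I'll plot total counts, detected genes and mitochondrial fraction by lane, so that the reason for the exclusion is on record.

Second, I'll remove lane three and apply the same cell-level thresholds to both arms in the remaining lanes. Because the clones were pooled before loading, this costs cells without favoring either arm. I'll recount the cells per clone and set aside any clone left too small to summarize.

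Third, I'll reselect variable genes and rerun cNMF on control and knockdown cells together, choosing the rank from stability and reconstruction error. Usages will be normalized to sum to one per cell. Refitting matters because the poor cells may have influenced the other factors too.

Fourth, I'll annotate the new factors from their top genes and enriched pathways, and confirm that none follows lane or depth.

Fifth, I'll take each clone's median usage of each factor and compare the arms with a rank-sum test, correcting for the number of factors. Clones are the replicates here.

The lab will get that list, with a sentence explaining that one factor came from a failed lane and was removed along with it.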